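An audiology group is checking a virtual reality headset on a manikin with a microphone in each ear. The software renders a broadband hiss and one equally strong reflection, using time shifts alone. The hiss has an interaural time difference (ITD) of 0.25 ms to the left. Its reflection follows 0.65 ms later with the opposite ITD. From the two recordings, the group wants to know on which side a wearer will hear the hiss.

A quick reading would wrongly place the hiss on the right, because long-term phase favors neither side and the right ear is stronger around 500–750 Hz. To see why this fails, build the signals.

Let D be the delay and T the ITD magnitude. The left ear receives the copies at −T/2 and D+T/2, while the right receives them at T/2 and D−T/2. Two copies separated by τ have gain |1+exp(−i2πfτ)| = 2|cos(πfτ)|. The left gain is therefore 2|cos(πf(D+T))| and the right is 2|cos(πf(D−T))|.

If D equaled T, the right gain would always be 2, and level differences agreeing across frequency would draw the image toward the reflection. Here, however, the left ear has a null near 560 Hz and the right at 1,250 Hz, with further reversals above. Alternating differences appear to pull little, so predict the leading, left side.

The lead's advantage continues during the overlap. Cochlear filtering makes noise fluctuate deeply. Each swell arrives first in the lead and lingers in the lag, so rises tend to carry leadward ITDs and falls lagward ones. Equal weighting cancels them, while emphasizing rises leaves a bias. Estimate it as follows.

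1. Filter each ear's summed signal with gammatones spanning 0.2–1.5 kHz.
2. Take Hilbert envelopes and phases, and divide the interaural phase difference by 2πf to get momentary ITD.
3. For each band and ear, subtract the envelope derivative's overlap mean and divide by its overlap standard deviation, giving z.
4. Compute 1/(1+exp(−z)) and multiply the two ears' values.
5. Build ITD histograms with those weights over the whole stimulus, average across bands and about 100 noise samples, and read their shift and skew.
6. Verify that the unweighted overlap histogram centers near zero and that weighting does not shift it for independent noises.

This weighting is a plausible model only. Confirm the side and calibrate angles with wearers, and do not extend the prediction to clicks or narrowband sounds.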